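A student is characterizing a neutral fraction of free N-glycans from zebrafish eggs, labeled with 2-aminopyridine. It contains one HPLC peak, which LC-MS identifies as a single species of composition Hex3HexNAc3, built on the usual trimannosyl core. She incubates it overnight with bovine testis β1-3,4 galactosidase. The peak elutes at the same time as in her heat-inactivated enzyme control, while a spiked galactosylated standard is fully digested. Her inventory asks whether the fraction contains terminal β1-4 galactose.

**1. When can an unchanged peak conceal terminal β1-4 galactose?**

It can do so when an antenna is fucosylated or capped. Ordinary Lewis x galactose is shielded until α1-3,4 fucosidase removes the neighboring fucose. Zebrafish egg glycans can also carry a second galactose linked β1-4 to the Lewis x galactose. That cap resists the bovine enzyme and blocks the fucosidase, so the peak can survive both treatments while an ordinary standard digests normally. The warning sign is a composition with more hexoses than three core mannoses and one galactose per antenna can explain.

**2. Could either kind of protection be operating in this fraction?**

No, because the composition excludes both. The three hexoses in Hex3HexNAc3 are all taken up by the core mannoses, which leaves none for an antenna galactose, let alone a second galactose on top of it. There is no deoxyhexose either, so the glycan carries no fucose. Since this is the only species in the fraction, the argument covers everything she has to score. The fact that it came from zebrafish eggs does not make it ambiguous.

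**3. How should she finish the analysis, and what should she record?**

She should read the digest in the usual way. First, she confirms that the spiked standard shifted with active enzyme and stayed in place with inactivated enzyme, which shows that the galactosidase worked in her sample. Next, she overlays the two traces and checks that the egg peak kept its retention time and area, with no new product attributable to it. Finally, she records terminal β1-4 galactose as "absent," citing the composition and the matching digest result.

Fucosidase pretreatment, an enzyme validated on capped glycans, and NMR would add nothing to this decision. The peak stayed where it was because it had no galactose to lose.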